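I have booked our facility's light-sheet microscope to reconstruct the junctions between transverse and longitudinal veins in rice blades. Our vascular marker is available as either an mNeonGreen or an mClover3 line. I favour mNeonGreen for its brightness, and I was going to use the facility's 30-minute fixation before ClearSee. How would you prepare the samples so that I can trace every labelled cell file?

Use the mClover3 line and change the fixation. Fluorescence lost during clearing would look like gaps in your cell files, and light-sheet optics cannot recover it. mNeonGreen holds up poorly in cleared rice blades despite scraping or overnight fixation. mClover3 can be retained, but it needs both scraping and three hours in fixative, twice the time that suffices for tdTomato, mKOκ or mTurquoise2.

Draw a sharp razor across the moist adaxial surface two or three times. Drop 5 mm segments into freshly prepared 4% formaldehyde with 0.1% Silwet L-77, and keep them under vacuum at room temperature throughout. Cycle the vacuum five times to begin with, then at 15-minute intervals. Give two one-minute rinses in phosphate-buffered saline. Agitate gently in ClearSee, refreshed every one to three days, for four days to four weeks according to leaf age.

How much signal is lost has not been quantified. Before your session, compare shallow labelled cells in live scraped, fixed and cleared pieces of one leaf under identical imaging conditions, and confirm that scraping leaves the junctions intact.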